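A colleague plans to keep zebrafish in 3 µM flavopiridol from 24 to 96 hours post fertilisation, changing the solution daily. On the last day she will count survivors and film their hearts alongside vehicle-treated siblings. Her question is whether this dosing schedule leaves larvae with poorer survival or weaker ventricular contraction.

The design suits the question. On this schedule, polymerase II Ser2 phosphorylation falls and later recovers, and gata4 swings from reduced to elevated. That makes early and late measurements necessary when someone wants to infer how Cdk9 regulates a gene. She, however, is asking what the whole course of dosing does to survival and heart function, and any fading or rebound belongs to that net effect. She should run the single endpoint comparison with vehicle as planned and report it as the effect of the regimen.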